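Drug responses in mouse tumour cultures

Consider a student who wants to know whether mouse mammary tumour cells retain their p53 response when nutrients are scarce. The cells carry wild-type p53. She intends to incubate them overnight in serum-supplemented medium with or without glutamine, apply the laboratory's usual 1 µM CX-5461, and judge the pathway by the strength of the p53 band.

A p53 band records the end of a chain of events. Polymerase I inhibition disrupts ribosome production, the ribosomal proteins uL5 and uL18 bind MDM2, and p53 escapes degradation. An unchanged band cannot show where the chain stopped. In human cancer cells lacking glutamine, 1 µM CX-5461 can leave even pre-rRNA unchanged while p53 remains capable of responding. This is reason to check the mouse cultures.

The student should compare vehicle, 1 µM and 10 µM for 8 hours in both media, with an MDM2 inhibitor as a positive control. She should pair each blot with RT-qPCR of the mouse pre-rRNA 5′ external transcribed spacer, expressing both relative to that medium's vehicle.

If neither responds at 1 µM, the higher dose is the first remedy to try, although it is unproven in mouse cells. Failure at both doses calls for checking the stock and nascent RNA synthesis. A pre-rRNA fall alone directs attention to translation and the positive control, and a p53 rise alone to γH2AX. She should carry forward the lowest dose that moves both.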